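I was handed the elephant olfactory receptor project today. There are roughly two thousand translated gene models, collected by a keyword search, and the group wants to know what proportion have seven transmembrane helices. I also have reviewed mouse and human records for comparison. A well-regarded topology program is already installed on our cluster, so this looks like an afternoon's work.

On reflection, I would be asking that program nearly the same question two thousand times. Its reputation comes from diverse proteins, and a tool that is usually right can miscount half of one family. Knowing the fold, or supplying deep profiles, won't rule that out.

My first job is therefore to see what the curated records suggest, since my keyword may have caught strangers. Next I'll trim any targeting peptides and score several unlike algorithms on the best-characterized members of each big subfamily. I can't borrow a ranking. Reports conflict even among G protein-coupled receptors, for unknown reasons, so I must see whether my pipeline suffers at all.

Where curation is missing, I'll combine sources residue by residue, dividing the weight behind each label by the total. Predictors get their per-protein accuracy as a fraction, and experimental topology gets about 20 if the homolog exceeds 40% identity and aligns across all helices and over 80% of my sequence. Those supports will constrain a topology hidden Markov model. I'll examine odd or uncertain counts before calling any receptor unusual.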